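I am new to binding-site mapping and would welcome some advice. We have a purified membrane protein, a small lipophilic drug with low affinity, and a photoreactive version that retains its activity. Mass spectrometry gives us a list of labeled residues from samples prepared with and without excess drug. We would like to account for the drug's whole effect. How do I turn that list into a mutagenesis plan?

Sort the list into tiers. Keeping only what the drug competes away can leave gaps, because even a 100-fold excess may not dislodge a probe that binds more tightly or fits alongside it.

First collect a probe concentration series spanning its active range. For each peptide, divide labeled signal by labeled plus unlabeled signal. An early plateau suggests a saturable site, whereas a straight line suggests weak or nonspecific contact. Replicate the competition using little probe.

Your top tier contains protected sites that label at low concentrations. The next contains reproducible sites that label just as early without protection. Call these unresolved, and promote them when structures, simulations or functional data agree. Anything nonsaturating goes at the bottom. Demote even a protected site if the drug still works with that domain deleted.

Model both ligands before picking residues, as the pocket can be a helical turn or two from the crosslink. Test baseline activity and drug response in each mutant.

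Nobody has established how often competition misses real sites, so confirm that your tiers retain any site known by other means.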